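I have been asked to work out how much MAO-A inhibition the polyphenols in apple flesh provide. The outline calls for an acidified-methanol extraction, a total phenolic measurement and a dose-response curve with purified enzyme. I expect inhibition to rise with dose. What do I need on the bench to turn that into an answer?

An inhibition curve reflects everything in the tube, and acidified methanol can carry protein along with phenolics. Annurca flesh extracts retain thaumatin-like protein, and its fraction inhibits MAO-A in the low micromolar range. Diluting the extract lowers both components together, so even a beautiful curve cannot tell me which is acting.

I need a Coomassie gel first, with extract from 20–35 mg of flesh next to a known protein load. An empty sample lane would make carry-over on that scale unlikely. A band, expected around 33 kDa, sends me to gel filtration, followed by another gel to verify removal.

The comparison that matters most is one batch assayed with and without its protein in a single run. I must measure phenolic recovery too, or I could mistake lost polyphenols for a protein effect. Unchanged activity would mean that protein contributes little. A drop would need protease treatment and phenolic analysis of the protein fraction before I credited the protein.

I will reserve half the batch unseparated and assign polyphenol activity only to material without the band.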